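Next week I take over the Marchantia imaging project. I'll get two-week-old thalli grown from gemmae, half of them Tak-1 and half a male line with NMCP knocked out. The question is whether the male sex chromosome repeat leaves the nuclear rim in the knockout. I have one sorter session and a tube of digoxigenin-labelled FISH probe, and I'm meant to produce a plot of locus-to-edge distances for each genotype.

The natural first move is to get routine fixation working on Tak-1 and then apply it to the knockout. That would waste my sorter session. Routine formaldehyde leaves this repeat visible in wild type but undetectable in the mutant, so I'd have only half a plot.

Detection returns at 0.1% formaldehyde. I'll dilute 125 µL of 16% stock to 20 mL and fix both sets of thalli before releasing nuclei, with identical timing and temperature. Older, routinely fixed Tak-1 images stay out of the comparison.

Before measuring, I want intact DAPI outlines in both and the familiar peripheral pattern in Tak-1. Those catch obvious damage, though they can't certify that mutant chromatin is in its native state. I expect a looser, more internal knockout signal, and I'll give the percentage of intact nuclei with signal beside each plot.

I'll reserve thalli of both lines for chromosome spreads, so that I can test any persistent blank before suggesting a deletion. Everything bound for the sorter gets 0.1%.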